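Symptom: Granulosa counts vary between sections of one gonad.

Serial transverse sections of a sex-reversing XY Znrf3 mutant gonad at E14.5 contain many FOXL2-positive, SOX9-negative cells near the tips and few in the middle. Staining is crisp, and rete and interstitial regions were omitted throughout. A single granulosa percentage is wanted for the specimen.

Explanation: Ovarian poles are expected, but averaging sections would preserve an overcount. This mutant has excess supporting-like cells, which can express Foxl2 and appear to extend from the rete region into those poles.

Action: Add PAX8 to the stain, judging positivity against negative-control background to catch the dim, strongly feminised cells. Subtract PAX8-positive cells from your tally, list them separately, and express the remainder as a percentage of gonadal somatic cells, region by region.

Limit: This correction is unvalidated, and no known marker fully resolves the two types. Confirm proportions by single-cell RNA sequencing before treating them as final.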